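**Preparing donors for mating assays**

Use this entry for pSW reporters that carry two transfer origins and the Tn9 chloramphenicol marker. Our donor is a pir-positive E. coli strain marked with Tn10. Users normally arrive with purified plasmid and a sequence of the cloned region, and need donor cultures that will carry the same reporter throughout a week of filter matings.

1. Use about 10 µg/ml chloramphenicol from transformation onwards. With difficult inserts, the customary 25 to 40 µg/ml can select host IS10 inserted just upstream of cat.
2. Confirm that plasmid-free cells cannot grow, raising the dose only enough to stop them.
3. Minimise subculturing, which favours altered plasmids.
4. Digest donor minipreps beside the original DNA with enzymes that spare IS10, because evidence on dose is sparse. Affected backbones gain 1.3 kb while inserts remain correct.
5. Confirm enlargement by sequencing across the cat promoter, then restart from an unaffected clone at the low dose.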